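A PGP9.5 blot is meant to measure a tissue's nerve supply. In mouse heart, however, muscle cells make most of this supposedly neuronal protein, and make more after infarction. The band can therefore strengthen while nerves disappear.

Similarly, the standard surface-marker gate for dendritic cells admits unusual macrophages in mouse colon, because they lack the marker used to exclude macrophages. Their behaviour is then ascribed to dendritic cells, whose numbers are overstated.

Both labels cover more cell types than their reputations suggest. Consider a worked case.

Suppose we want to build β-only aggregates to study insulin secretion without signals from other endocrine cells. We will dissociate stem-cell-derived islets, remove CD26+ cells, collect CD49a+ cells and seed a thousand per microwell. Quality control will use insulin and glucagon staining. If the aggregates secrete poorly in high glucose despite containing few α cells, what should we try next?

The description "β-only" rests on surface markers, which an overlooked lineage may also satisfy. CD49a capture, like the blot, may include a second cell type, while CD26 depletion, like the macrophage exclusion, removes only cells that display its target. We could end up blaming β-cell immaturity for the behaviour of a mixture.

In this sort, δ cells can stay with the β cells instead of flowing through, reaching roughly one cell in six. The mechanism is unconfirmed and laboratories' findings vary. Since somatostatin inhibits insulin release, test for them before changing the maturation medium.

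Replace the glucagon antibody with one against somatostatin, add DAPI, and classify several hundred sparsely plated cells. Divide the insulin-only and somatostatin-only counts by all nuclei to estimate β purity and δ carryover. Substantial carryover would not prove why secretion is weak, but the aggregates must then be described as β-enriched with δ cells.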